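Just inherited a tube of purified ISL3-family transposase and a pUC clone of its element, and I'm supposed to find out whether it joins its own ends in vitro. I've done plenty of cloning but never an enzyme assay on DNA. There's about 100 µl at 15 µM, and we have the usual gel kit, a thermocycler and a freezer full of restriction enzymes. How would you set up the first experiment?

I'd incubate the protein with your clone, then PCR with primers pointing outward from each end, about 100 bp inside the element. Joined ends give a short product, even when too rare to see directly.

Try three substrates: plasmid cut once in the backbone before adding protein, uncut plasmid, and an amplicon of the element with 200 bp flanks. Topology and methylation can both matter. Supercoiling helps some transposases join their ends but can make others look dead, and yours could go either way, so don't rely on uncut plasmid alone. Column-purify the linear ones.

Set up 20 µl reactions with 10 nM DNA (about 500 ng for 4 kb), 25 mM HEPES pH 7.5, 100 mM NaCl, 10 mM MgCl2, 1 mM DTT and 0.1 mg/ml BSA. Add protein last, at 0, 0.1, 0.3 and 1 µM, and include an EDTA control without magnesium. This uses under 10 µl of stock, so freeze the rest in small aliquots.

Incubate at 37°C, sampling at one hour and overnight. Stop with 20 mM EDTA, digest with proteinase K and clean up. Amplify 1 µl for 30 cycles, with a 15 second extension to disfavour products running round the backbone, and run a 2% gel.

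Sequence any protein-dependent band, expecting abutted ends, probably with a short spacer. If the no-protein control is positive, the element may have made junctions in E. coli, so use a gel-purified amplicon. If everything is blank, check the PCR on a synthetic junction, then try 2 mM MnCl2 and 30°C.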